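An ecologist seeing a forest score of 40 naturally pictures 40% tree cover. In a product merged from several maps, however, it may mean that the maps disagree. Species from poorly classified regions thereby acquire apparent habitat preferences.

Psychologists may likewise count choices of the less valuable option as exploration. After rewards reverse, that option is usually the former favourite, so habit inflates the count. Whenever two influences share one scale, a difference in either can be credited to the other.

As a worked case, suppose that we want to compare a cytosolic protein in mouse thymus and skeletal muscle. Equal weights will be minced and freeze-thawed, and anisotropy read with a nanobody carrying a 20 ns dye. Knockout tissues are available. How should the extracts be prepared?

Binding is the intended influence here, while the extract's resistance to tumbling corresponds to disagreement or habit. Thymus is packed with nuclei and could read falsely rich in target.

In cultured-cell freeze-thaw lysate, DNA and RNA survive hard spinning and are the first suspects for raised anisotropy, probably through viscosity. For tissue, this needs testing before any blame falls on optics. Add 5 mM MgCl2 and a Benzonase-type nuclease, try 90 minutes at 37 °C, and spin at 20,000 × g. If the suspicion holds, digested knockout extract should read below a portion incubated without enzyme. Confirm target survival by immunoblot, then derive each tissue's calibration and detection limit from its own digested knockout extract.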